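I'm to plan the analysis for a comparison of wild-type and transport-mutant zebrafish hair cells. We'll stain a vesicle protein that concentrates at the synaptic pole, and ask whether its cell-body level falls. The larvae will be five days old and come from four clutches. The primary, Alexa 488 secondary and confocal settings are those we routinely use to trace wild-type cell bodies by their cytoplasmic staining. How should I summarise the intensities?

I'll be looking for a loss outside the brightest compartment. Such a loss disappears if the normal level is already undetectable, as with cell-body Cdh23, which conjugated secondaries miss and which needs biotin-based tyramide amplification. But that requires a blank wild-type compartment, and this very stain fills wild-type cytoplasm well enough for us to trace cells. A decrease has room to show.

I'll keep the Alexa secondary and benefit from its roughly linear response. I'll measure cell bodies and synaptic poles separately, subtract background, average within each larva, and compare genotypes with clutch as a blocking factor.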